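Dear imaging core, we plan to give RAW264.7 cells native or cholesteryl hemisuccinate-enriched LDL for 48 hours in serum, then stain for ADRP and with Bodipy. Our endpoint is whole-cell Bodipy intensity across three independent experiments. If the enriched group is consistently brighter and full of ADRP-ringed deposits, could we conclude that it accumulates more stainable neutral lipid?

Thanks for the outline. Those rings invite you to identify an organelle from one protein, which misleads whenever different compartments share the appearance. With your enriched particles, ADRP can encircle lipid that is apparently endolysosomal. This is unexplained and not seen everywhere, so a claim about cytosolic droplets would need a LAMP-2 check.

The error, though, only moves lipid between categories, and you are adding all categories together. Bodipy stains neutral lipid in either place, and ADRP never enters your calculation. So yes, that result would support your conclusion. Keep acquisition settings identical, avoid saturation, subtract background, and compare experiment means as total neutral lipid staining per cell.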